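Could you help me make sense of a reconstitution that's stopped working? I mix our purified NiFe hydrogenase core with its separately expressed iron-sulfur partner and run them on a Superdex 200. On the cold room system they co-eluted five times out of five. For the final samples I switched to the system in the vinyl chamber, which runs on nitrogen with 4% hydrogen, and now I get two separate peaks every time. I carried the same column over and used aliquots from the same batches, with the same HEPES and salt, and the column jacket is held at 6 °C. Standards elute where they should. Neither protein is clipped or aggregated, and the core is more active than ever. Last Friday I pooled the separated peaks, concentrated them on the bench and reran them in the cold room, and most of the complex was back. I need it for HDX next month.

My best bet is that the complex is redox dependent. In 4% hydrogen the core activates and can reduce its own clusters and the partner's, which may weaken binding. Air reoxidises them, which fits Friday's recovery. The atmosphere that is best for activity need not be best for holding subunits together.

The mechanism is uncertain, so split one mixture and run half in hydrogen-free, nitrogen-sparged buffer and half in chamber-equilibrated buffer. Keep the first sample and reservoir sealed, and purge the sample's headspace well. If it stays reduced, titrate in a mild oxidant such as thionine, then desalt. Recovery of both the complex and the cluster absorbance near 420 nm, without oxygen, would support the idea.

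The other candidate is an air-induced disulfide holding the proteins together. Check the cold room complex on a nonreducing gel after blocking thiols with N-ethylmaleimide. A covalent adduct could be an artefact, so settle this before HDX.

If the complex is noncovalent, the simplest route is your cold room preparation, kept in air through labelling and reported as air oxidised, with activity checked afterwards. Air can damage the NiFe site and proximal cluster, so interpret peptides near them cautiously. If that damage matters for your interface, use the anaerobically oxidised material under pure nitrogen, provided it keeps both binding and activity. Give the free proteins the same treatment, or redox changes will look like binding footprints. Also confirm that the complex survives your labelling dilution and longest time point, and keep the D2O buffer out of the chamber so it doesn't pick up hydrogen.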